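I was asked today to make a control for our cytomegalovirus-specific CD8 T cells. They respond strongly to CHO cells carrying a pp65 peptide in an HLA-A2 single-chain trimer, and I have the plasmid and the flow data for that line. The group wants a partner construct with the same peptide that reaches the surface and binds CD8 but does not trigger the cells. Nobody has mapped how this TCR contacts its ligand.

My first thought is K66A, the published hotspot. But it was mapped with other peptides, and merely weakening a ligand may leave plenty for a T cell to detect. It can also reduce surface expression despite the tether, so I could end up with a control that is both active and mismatched in density.

I will start with V152E, changing valine 152 of the mature heavy chain to glutamate. It can silence unrelated TCRs while preserving expression and CD8 function. The evidence is narrow, and the peptide's conformation might shift, so I need my own checks.

1. I will transiently express V152E in the pp65 trimer, with other helix mutants if affordable. A nonstimulatory peptide could not reveal lost recognition.
2. After about three hours of coculture, CD107a, IFN-γ and TNF must all equal the untransfected background.
3. I will repeat this in high-expressing stable clones matched to wild type.
4. To test CD8 function, I will coexpress a nonstimulatory V152E trimer with a little wild-type agonist and look for an enhanced response.

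D227K/T228A is no substitute, since it removes the CD8 binding we need.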